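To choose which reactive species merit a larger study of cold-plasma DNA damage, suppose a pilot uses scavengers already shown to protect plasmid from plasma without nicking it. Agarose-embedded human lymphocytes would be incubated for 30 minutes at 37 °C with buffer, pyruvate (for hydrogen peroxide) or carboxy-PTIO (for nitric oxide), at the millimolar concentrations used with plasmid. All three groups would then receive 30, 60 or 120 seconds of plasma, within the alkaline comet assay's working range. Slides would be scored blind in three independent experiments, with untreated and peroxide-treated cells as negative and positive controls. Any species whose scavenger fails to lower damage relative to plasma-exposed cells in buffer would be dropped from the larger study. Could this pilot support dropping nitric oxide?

To drop nitric oxide, I need a failure to lower damage to mean that nitric oxide contributed little. That requires an assay able to show a decrease, a scavenger that removes its target, and a scavenger that adds no damage of its own.

The assay looks adequate. The exposures are within the working range, so saturation should not hide protection, and blind scoring across three experiments should reveal a large effect. Millimolar carboxy-PTIO protected plasmid, so it evidently intercepts something under plasma, although that doesn't establish how well it works inside cells.

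What about added damage? The evidence is that it doesn't nick plasmid. But plasmid has no metabolism, antioxidant pool or nucleases. Carboxy-PTIO is a redox-active radical that reacts with cellular reductants, and here living lymphocytes sit in a millimolar solution for 30 minutes at 37 °C. It could cause breaks through cellular stress that naked DNA would never register. The alkaline comet assay also detects alkali-labile sites and repair intermediates that a nicking assay misses. I don't know that this happens here, and results on whether carboxy-PTIO damages DNA in cells are mixed, but nothing stated excludes it.

Would the controls catch it? Neither untreated nor peroxide-treated cells receive scavenger, and every carboxy-PTIO sample receives plasma. If plasma gave 30% tail DNA, and the scavenger prevented ten points while adding ten, I would see no protection and discard a species responsible for a third of the damage. A shallower slope across the three exposures might hint at this, but extrapolating to zero from a possibly curved response is too weak a basis for exclusion.

There is also the reaction itself. Carboxy-PTIO converts nitric oxide into nitrogen dioxide, another damaging species, so even a compound harmless on its own could mask protection during exposure.

As designed, then, this pilot cannot support dropping nitric oxide. I would add scavenger-only cells without plasma, at matched concentrations and times, to establish a non-damaging dose for the pilot. If carboxy-PTIO still fails to protect, I would keep nitric oxide until a scavenger with different chemistry agrees.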